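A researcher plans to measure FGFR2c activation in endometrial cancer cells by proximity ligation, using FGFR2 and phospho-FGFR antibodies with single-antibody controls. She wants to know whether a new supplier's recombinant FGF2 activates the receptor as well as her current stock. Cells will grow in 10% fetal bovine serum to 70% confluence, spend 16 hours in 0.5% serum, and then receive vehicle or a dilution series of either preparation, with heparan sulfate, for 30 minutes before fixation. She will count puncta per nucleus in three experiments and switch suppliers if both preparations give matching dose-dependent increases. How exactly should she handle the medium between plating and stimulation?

The comparison needs a baseline low enough for both FGF2 preparations to show a graded response. Sixteen hours in 0.5% serum should reduce serum signalling while keeping the cells attached and healthy. Could they condition the medium overnight? Endometrial cancer cells expressing FGFR2c can make their own FGF2, and added heparan sulfate could help it signal. But vehicle containing the same heparan sulfate captures that background, and both preparations face it equally. If it saturated the receptor, she would get flat curves, which would not meet her criterion for switching.

Next I wonder about replacing the medium just before stimulation. That would remove secreted ligand, but it would also introduce changes in temperature, pH and shear shortly before fixation. Nothing here makes that trade worthwhile, and a small addition to the existing medium is easier to reproduce.

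FGF2 is unstable when warm, but thirty minutes with heparan sulfate makes decay a minor concern. The phospho-FGFR antibody may recognise other family members, although requiring proximity to FGFR2 limits that problem, and it should not favour either supplier. The dilution series also protects her from mistaking two saturating doses for equal potency.

I am fairly confident that she can go ahead as planned. She should grow the cells in 10% serum to 70% confluence, rinse once gently with warm serum-free medium, and add an equal volume of warm 0.5% serum medium to every well. After 16 undisturbed hours, she should leave that medium in place and add vehicle or freshly diluted FGF2 in the same small volume, with identical final heparan sulfate, then return the cells to 37°C for 30 minutes and fix promptly.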